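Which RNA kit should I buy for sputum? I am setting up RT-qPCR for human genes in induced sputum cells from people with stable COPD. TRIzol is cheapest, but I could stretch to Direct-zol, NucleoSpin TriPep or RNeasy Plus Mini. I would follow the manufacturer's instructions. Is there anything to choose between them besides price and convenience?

Yes. Get RNeasy Plus Mini, and order ceramic beads with it. Ordinary sputum preparations carry bacterial DNA, even after an eliminator column, and your spectrophotometer reports it as RNA. The likeliest reason is that some bacteria withstand the buffer until beads crack them.

Put a million cells in the recommended volume of kit lysis buffer and vortex for 5 minutes with a mix of 0.5 and 1.0 mm ceramic beads. After 1 minute at 12,000 × g, send the supernatant through the gDNA eliminator and finish the kit protocol. Endpoint PCR then finds no bacterial DNA.

Your other three options need several DNase rounds even with beads. Repeated digestion can cost a third to a half of the nucleic acid and leaves higher Ct values.

Verify by running universal bacterial PCR on the RNA itself, with an extraction blank and an aliquot spiked with bacterial DNA. Try the polymerase without template first, since some contain bacterial DNA. A positive blank or negative spike means fixing the test. With sound controls, digest samples that show a band and take the rest straight to cDNA.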